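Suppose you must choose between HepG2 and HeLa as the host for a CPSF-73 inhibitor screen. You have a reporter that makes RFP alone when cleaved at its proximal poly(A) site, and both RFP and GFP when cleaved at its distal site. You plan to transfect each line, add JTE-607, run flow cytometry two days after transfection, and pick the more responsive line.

**Why could this plan mislead you?**

Transient transfection hides much of HepG2's stronger JTE-607 response, so the candidates look more alike than they are.

**Would a good dose response in each line rule that out?**

No. Transient reporters still detect inhibition within a line while understating the gap between lines.

**How should you choose?**

Integrate the reporter with piggyBac, select independent pools, and compare the drug-induced fall in log2(RFP/GFP). Measure endogenous isoform ratios with and without drug, and pick the line that both measurements identify as more responsive.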